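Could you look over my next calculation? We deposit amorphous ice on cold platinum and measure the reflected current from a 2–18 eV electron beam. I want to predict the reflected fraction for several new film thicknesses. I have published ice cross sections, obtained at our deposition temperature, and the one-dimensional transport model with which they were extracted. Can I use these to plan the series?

Yes, use them as published. Ice elastic values cause trouble when transferred to three-dimensional simulations of liquid water, where they scatter too weakly and exaggerate thermalization distances. Your sample is amorphous ice, and you are retaining the original analysis, so neither the phase nor the geometry changes.

Enter each thickness, keep the model's angular conventions, include substrate reflection and calculate the returning current. Liquid-derived tables are not established for your films. Agreement between laboratories is imperfect, so compare one prediction with a film of known thickness before running the series.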